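Anyone reading a white test strip on day three might report that a Campylobacter isolate from cattle cannot make hydrogen sulfide. That can be wrong, because slow producers blacken the strip by day five. An early negative should be recorded as pending.

A flat trace from a bacteria-bursting enzyme invites the same mistake. Impaired variants may lag before clearing a suspension, possibly because wall damage has to accumulate, so runs should last hours. The chemistry differs, but both readings close the books before the slowest cases respond.

Exercise.

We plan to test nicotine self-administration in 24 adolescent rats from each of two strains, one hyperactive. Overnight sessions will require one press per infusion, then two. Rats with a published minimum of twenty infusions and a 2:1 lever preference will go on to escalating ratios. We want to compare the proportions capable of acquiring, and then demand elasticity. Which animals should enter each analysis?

Solution. Both analyses inherit a classification made once, partway through learning. Such a filter removes slow cases along with true negatives, and removes most from the slower group. A rat pressing both levers is the white strip, and the end of training is the premature reading. The acquisition gap may be exaggerated, and elasticity will describe only early discriminators.

The remedy differs from simply waiting. Some rats with substantial intake discriminate once ratios rise, probably because indiscriminate pressing becomes costly, although practice and age increase too.

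Run concurrent saline controls for each strain, since long sessions can yield many infusions without drug. Replace twenty with their upper 95% confidence limit, mean + t × SD/√n, over matching three-session windows. Escalate all patent rats above it, and count those first reaching 2:1 in a prespecified window as late acquirers, without reapplying the intake threshold. Keep all patent nicotine rats in the acquisition denominator. Estimate elasticity from early and late acquirers together, and show both analyses with and without the late ones counted as acquirers.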